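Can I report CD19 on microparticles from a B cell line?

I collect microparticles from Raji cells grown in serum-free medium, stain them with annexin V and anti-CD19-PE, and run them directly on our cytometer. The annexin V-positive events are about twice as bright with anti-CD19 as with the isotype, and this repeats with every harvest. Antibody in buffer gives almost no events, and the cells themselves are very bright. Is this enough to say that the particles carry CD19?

Antibodies can stick to microparticles that lack their target, and an isotype need not stick equally. That alone can produce a twofold shift. Your buffer tube has no particles to reveal this background, and neither repeatability nor bright cells rules it out.

You need the same antibody on particles from CD19-negative cells. Take a T cell line and a monocytic line, confirm that they lack CD19, and prepare their microparticles exactly as you do the Raji ones. Stain equal amounts with filtered, titrated anti-CD19-PE, using one clone and concentration. Include CD41 on platelet microparticles as a positive control.

Analyse annexin V-positive and annexin V-negative events separately, calculating specific signal as Raji particle fluorescence minus negative particle fluorescence. Claim CD19 only if that difference consistently exceeds the variation among negative preparations, and check a weak result by immunogold electron microscopy. If everything shifts alike, write "no specific staining was detected", which does not prove absence.

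Should you move to latex beads, keep the negative particles and also test the antibody on blocked, particle-free beads.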